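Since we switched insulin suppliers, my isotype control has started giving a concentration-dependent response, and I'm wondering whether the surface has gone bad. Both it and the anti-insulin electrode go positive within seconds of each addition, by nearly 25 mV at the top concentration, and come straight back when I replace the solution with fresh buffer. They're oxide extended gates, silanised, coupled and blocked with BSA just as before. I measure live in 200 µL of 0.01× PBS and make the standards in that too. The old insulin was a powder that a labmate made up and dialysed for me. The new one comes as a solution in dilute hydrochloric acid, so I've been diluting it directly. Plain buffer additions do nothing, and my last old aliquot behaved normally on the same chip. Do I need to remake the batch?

No, keep the batch. You are almost certainly seeing a pH response to the hydrochloric acid in the new insulin. Oxide gates remain pH sensitive after coating, and acid drives their surface potential positive, quickly and reversibly, whichever antibody is attached. The normal result with your old aliquot shows that the surface is fine.

There is only about 0.1 mM phosphate in 0.01× PBS, so your well holds just 20 nmol, and a few nanomoles of acid will shift it. Your 25 mV corresponds to roughly half to one pH unit, depending on the oxide. Each higher standard brings more acid, which mimics a binding curve.

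To confirm it, dilute insulin-free HCl at the supplier's concentration exactly as you did the stock, and run that series. It should give similar steps on both electrodes. You can also compare the pH of the top standard and blank, though meters settle slowly in such dilute buffer.

The fix is to dialyse the new insulin as your labmate did. A 2 kDa membrane and three changes of cold buffer, one overnight, should do, finishing in 0.01× PBS. Use the final dialysate for your baseline, blanks and dilutions. A desalting column is quicker, provided it suits a 5.8 kDa protein. Insulin can precipitate near pH 5.3, so first dilute it into enough well-buffered solution at pH 7.4 to cross that region quickly. Afterwards, check for cloudiness and remeasure the concentration by absorbance at 280 nm.

Aim for standards within about 0.02 pH units of the blank, since even that is worth around 1 mV. Don't rely on subtracting the isotype signal, because the two gates may have different pH slopes. If matching proves awkward, incubate in full-strength PBS, rinse, and read in fresh 0.01× PBS, which loses the live trace but removes the acid before you measure.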